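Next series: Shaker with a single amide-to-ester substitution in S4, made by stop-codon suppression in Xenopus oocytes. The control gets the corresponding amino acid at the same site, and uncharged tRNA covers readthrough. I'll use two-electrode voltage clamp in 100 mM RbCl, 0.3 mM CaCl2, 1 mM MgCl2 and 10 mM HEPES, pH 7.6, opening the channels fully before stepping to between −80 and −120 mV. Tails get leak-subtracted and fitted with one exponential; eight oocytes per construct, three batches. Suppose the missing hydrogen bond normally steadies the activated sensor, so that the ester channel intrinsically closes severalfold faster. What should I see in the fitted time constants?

My readout is inward rubidium current through channels that are still open, so its decay follows pore closure. At −80 to −120 mV reopening should be limited, and the time constant should mainly reflect the closing rate.

Rubidium itself affects gating by lingering in the pore and stabilising the open state, so I wonder whether it could conceal the difference. To do that, it would have to slow the ester channel severalfold more than the control, or impose a common rate-limiting step. Both constructs have the same pore, and closure in rubidium remains voltage dependent, so broadly proportional slowing is much likelier. The exact ratio may differ in potassium, but I wouldn't expect the effect to vanish. The slowing also helps separate fast tails from the capacitive transient, which lasts roughly a millisecond in this clamp.

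Could something else supply the tail? Readthrough channels or endogenous currents would have to be a sizeable fraction of the signal, and the uncharged tRNA oocytes would reveal that. If the ester had no effect, I would expect overlapping time constants from oocytes with comparable currents.

Given the supposed faster closure, I expect the ester's fitted time constants to be severalfold smaller than the control's, with both shortening towards −120 mV. On a logarithmic plot against voltage, the ester curve should lie below the control and roughly parallel to it. I would start each fit after the clamp settles, since the fastest tails could otherwise understate the difference.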